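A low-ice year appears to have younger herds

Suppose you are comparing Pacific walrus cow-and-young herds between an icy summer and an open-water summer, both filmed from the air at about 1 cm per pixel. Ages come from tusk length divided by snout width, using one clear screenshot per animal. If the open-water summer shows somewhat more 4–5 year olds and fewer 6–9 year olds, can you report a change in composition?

**Possible cause:** The screenshots may be responsible. About a third of eight-class ages change on another frame of at least equal quality, and first readings of 4–15 years lean young. Foreshortening of tilted tusks is the likely explanation, although it is unproven.

**Check:** Take about 40 animals spread across both summers. Measure each first acceptable frame twice and an independently chosen best frame once, working blind and in random order. If frames differ no more than repeats do, the screenshots are adequate for animals with acceptable views. Larger differences with no preferred direction call for averaging several good frames or merging classes. Consistently higher ratios in the best frames mean that every animal needs a frame search.

**Fix:** For that search, review many frames per walrus in both years and measure the most perpendicular view. Regroup as 0–2, 3–5 and 6+, which leaves only about 5% disagreement between frames but can still pad the middle group slightly.

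**Decision:** If a small surplus at 3–5 rests on unchecked screenshots, do not report it as a change in the herds.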